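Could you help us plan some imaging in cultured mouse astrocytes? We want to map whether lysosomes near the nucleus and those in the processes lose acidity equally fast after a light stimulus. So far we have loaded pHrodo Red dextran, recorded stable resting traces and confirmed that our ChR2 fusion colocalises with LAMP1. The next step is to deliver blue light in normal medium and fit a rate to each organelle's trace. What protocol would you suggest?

Each trace reflects a balance between V-ATPase pumping protons in, protons leaking out, and other ions setting the membrane voltage. Opening ChR2 can alter all three. In HEK293T cells the net outcome is acidification, and pH rises only if the pump has been blocked. Cation efflux may ease the voltage opposing the pump, although that explanation is unproven. Your fitted rates could therefore describe a gain in acidity.

For the loss you want, switch to mCherry-tagged lysosomal NpHR3.0, which pumps chloride, and pair it with lysosomal pHluorin. Excite the opsin at 594 nm and keep the 488 nm imaging light dim. Subtract background from each trace and divide by its prestimulation level to obtain F/F0, which should rise gradually for one to three minutes. Choose the weakest stimulation that gives a clear signal and leaves astrocytes carrying only mCherry and reporter unchanged.

Because the evidence comes from one cell line, verify the direction in astrocytes before fitting. If you also test ChR2, remember that brighter pHrodo means lower pH. Calibrate before reporting rates in pH units.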